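Skimming the word "uncoupled", I would have drawn a flat response curve for the mutant β2 adrenergic receptor. In fact, when overexpressed, it still drives a sizeable calcium signal, probably because very little working receptor is needed. I take from this that being called inactive doesn't make something a measured zero.

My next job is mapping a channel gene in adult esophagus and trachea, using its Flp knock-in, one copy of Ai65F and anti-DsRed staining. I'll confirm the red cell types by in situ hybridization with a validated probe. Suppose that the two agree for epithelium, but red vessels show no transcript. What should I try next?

I'd be tempted to collect embryos, but that takes "stop" as literally as I took "uncoupled". The cassette is my disabling change, and antibody staining is my sensitive readout. Label made without Flp would also lack matching transcript, so I could invent a developmental history for nothing.

Ai65F alone can give true, repeatable tdTomato in vessels of the trachea, gut and bladder. Its mechanism is unknown and needn't resemble the receptor's. I'll call those vessels probable background and first stain both organs from one-copy, reporter-only mice at identical settings. If their vessels are red, that signal leaves my map. Only if they're clean will I consider embryos. I'll also count transcript-positive dark cells in each organ, since good coverage in one can coexist with mostly missed cells in another.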